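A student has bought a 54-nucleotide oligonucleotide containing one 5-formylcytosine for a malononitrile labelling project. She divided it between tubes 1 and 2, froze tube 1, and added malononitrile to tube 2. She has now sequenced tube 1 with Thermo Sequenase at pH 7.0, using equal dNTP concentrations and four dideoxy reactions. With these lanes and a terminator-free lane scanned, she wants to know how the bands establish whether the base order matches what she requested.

Start with what makes a band. Each primer grows until it receives a terminator, stalls or reaches the template's end.

1. At a position calling for nucleotide N, the terminator competes with its dNTP. If its relative insertion efficiency is r, the termination probability is p = r[ddNTP]/(r[ddNTP] + [dNTP]).

2. A chain reaches that position only by escaping all earlier stops. With roughly constant p, the fraction ending at the kth position calling for N is p(1 − p)^(k − 1). Each lane therefore marks one base, with bands gradually fading as length increases.

3. Ask whether stalling adds another term. It does when the template carries the malononitrile adduct of 5-formylcytosine. At pH 7.0, Thermo Sequenase inserts either A or G opposite that adduct and pauses after A, producing bands in every lane. One then favours G with 37.5 µM dATP and 150 µM dGTP.

4. Check which material was copied. Tube 1 never received malononitrile, so it contains no adduct. Its 5-formylcytosine pairs with G, as ordinary cytosine does. There is no adduct-driven A insertion to suppress, and the equal dNTP concentrations were appropriate.

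5. Read the gel as usual. Shorter chains travel farther, so recording the lane of each band from bottom to top gives the new strand in the 5′ to 3′ direction. Use the terminator-free lane to discount any background bands.

6. Take the reverse complement and align it with the ordered template. Expect a ddGTP band at the modified position, giving a template call of C. The primer-binding region is not read, and bands very close to the primer may be unresolved.

Agreement confirms the base order across the readable region. It does not establish that the formyl group is present, since C gives the same call. For her question, the student can use the gel she already has.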